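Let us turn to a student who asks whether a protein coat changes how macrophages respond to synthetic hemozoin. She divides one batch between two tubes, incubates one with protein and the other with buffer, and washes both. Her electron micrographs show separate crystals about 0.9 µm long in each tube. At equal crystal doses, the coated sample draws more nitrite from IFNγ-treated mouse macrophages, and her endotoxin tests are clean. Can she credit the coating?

Yes, she can. You would worry if one sample consisted of clumped nanocrystals from a poorly controlled synthesis. At equal mass, those can lift the IFNγ response about threefold where parasite-sized synthetic crystals lift it twofold, so size could pass for a coating effect. But her tubes hold the same batch, and the crystals still match after treatment. She should simply divide each sample's nitrite by the IFNγ-only value, compare those ratios across independent repeats, and report the difference as the effect of coating these synthetic crystals.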